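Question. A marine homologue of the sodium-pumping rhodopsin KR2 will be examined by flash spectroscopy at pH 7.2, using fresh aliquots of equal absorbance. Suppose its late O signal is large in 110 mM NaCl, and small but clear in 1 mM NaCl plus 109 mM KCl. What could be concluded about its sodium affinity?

Model answer. Cumulative bleaching cannot explain the smaller signal, since each aliquot is fresh. However, the sole reference replaces one ingredient with another, and any activity of the replacement gets counted as background. Similarly, a spent nitric oxide donor used as a blank can itself suppress receptor responses in brain sections, probably through its breakdown products.

Here an active replacement ion would make 1 mM sodium seem effective, exaggerating the affinity. KR2 can weakly pump potassium, the probable source of its own small O signal in such a buffer. Reports conflict, and for a homologue this is only a suspicion.

Affinity therefore remains unresolved. Measure 1 mM sodium with non-transported N-methyl-D-glucamine replacing potassium, at equal pH and ionic strength. Any excess due to potassium should grow when it is titrated at fixed sodium. Confirm transport by voltage clamp, because O amplitude need not track pumping, and its disappearance would not establish a switch to protons.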